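On long, dilute circular single-stranded DNA with magnesium, the mature HIV-1 nucleocapsid protein NCp7 makes DNA run faster than free DNA in native agarose. It compacts each loose coil, and mobility rises up to saturation, near one protein per 8–10 nucleotides. Scoring only slower bands or well signal therefore misses the shift. Trailing smears and well signal reflect a separate, slower step in which compact particles aggregate.

To limit aggregation, use circular DNA, include magnesium, and avoid low salt and excess protein. Sodium and magnesium also compete with the protein, so more is not always better. If samples smear, dilute protein and DNA together at one NCp7 per 10 nucleotides. The recipe below is recommended, although its overnight gel format has not been compared with alternatives.

1. Titrate NCp7 through saturation on 1 ng/µL DNA, about 3 µM nucleotides. Incubate for 30 minutes at 37 °C in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT.
2. Run beside identically incubated protein-free DNA on a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours at room temperature, then stain.
3. Score both sides of the free band, recording smears separately.

For another protein or template, run this titration and treat half of each sample, including free DNA, with SDS and proteinase K. If a fast band returns to the free position, count it as a shift, but measure size by light scattering before claiming compaction. If it stays fast, investigate degradation or lasting refolding. If bands only slow, score retardation under those conditions. If only trailing smears or well signal appear, dilute both partners and repeat. If nothing shifts, test binding another way, because compaction can offset retardation.

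Acceleration is established in 1% agarose on M13 circles of about 7,000 nucleotides, with NCp7 and with low ratios of the intermediate NCp9, which aggregates more readily. Linear single strands favour aggregation, cold delays compaction, and a zinc-free mutant aggregates DNA without accelerating it.

Retardation remains the right readout for coating proteins, including the precursor NCp15, and for stable complexes on short oligonucleotides in polyacrylamide. Trailing smears and well signal are appropriate when measuring aggregation. For NCp7 on long, dilute single-stranded circles, look ahead of free DNA and count the fast band as the shift.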